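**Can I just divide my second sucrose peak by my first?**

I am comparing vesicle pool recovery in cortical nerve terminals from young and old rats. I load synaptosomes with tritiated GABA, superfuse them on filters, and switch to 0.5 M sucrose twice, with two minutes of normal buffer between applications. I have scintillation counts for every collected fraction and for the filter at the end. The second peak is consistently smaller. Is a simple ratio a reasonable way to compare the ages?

**Best answer**

The detail that matters is that you count released tracer in collected buffer. In whole-cell recordings, the first sucrose application can increase access resistance, so a large second current loses driving force and recovery looks too low. Your assay has neither a patch electrode nor a clamp current. That mechanism is absent, and you can go ahead with the conventional ratio.

First, subtract the counter background and apply your normal quench correction. Check that sucrose-containing and ordinary fractions are counted with comparable efficiency, or convert both to disintegrations per minute.

Second, express each fraction as a proportion of the radioactivity present in the synaptosomes when that fraction began. You obtain this denominator by adding that fraction, all later fractions and the final filter. This allows for the gradual loss of label during the run.

Third, estimate basal efflux from the fractions on either side of each peak and subtract it. A parallel chamber receiving only normal buffer will show whether your baseline is sensible.

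Fourth, sum the excess release over equal windows, allowing for the delay in the tubing. Call these totals S1 and S2, and calculate S2/S1 for every chamber.

Finally, average replicate chambers for each animal and compare ages with animals as the replicates. Run young and old preparations side by side at the same temperature and flow rate. Show S1 as well, since initial release and recovery can change independently.

Describe the result as recovery of sucrose-evoked tracer release after two minutes. To interpret it further as the fraction of the pool refilled, you need the usual assumptions that each application empties the pool and that replacement vesicles are labeled like those they replace. For your comparison between ages, S2/S1 is the right starting point.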